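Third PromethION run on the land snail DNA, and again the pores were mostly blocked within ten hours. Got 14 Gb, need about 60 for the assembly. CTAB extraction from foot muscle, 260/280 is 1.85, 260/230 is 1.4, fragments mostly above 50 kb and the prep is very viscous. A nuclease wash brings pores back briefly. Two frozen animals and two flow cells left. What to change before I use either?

Your best bet is to clean and shear the DNA you already have. The low 260/230 and viscosity suggest mucus polysaccharide, which often survives CTAB, and very long fragments make blocking worse.

1. Clean up first. Dilute the prep, adjust to about 1.4 M NaCl, repeat the CTAB and chloroform extraction, then use a Qiagen Genomic-tip. Expect to lose up to half. Aim for a 260/230 near 2.0, with NanoDrop and Qubit agreeing within about 20 percent.

2. Shear to 20 to 30 kb with a Megaruptor or needle, then remove short fragments. This usually raises yield, and your existing reads can help span repeats.

3. If you must extract again, cut 30 to 50 mg from one animal without thawing the rest. Choose gonad or albumen-free internal muscle, avoiding the mucus-rich skin and digestive gland. Grind frozen, wash in sorbitol buffer until the supernatant is no longer slimy, then proceed with CTAB and the column. Use the same individual as before if any remains, because mixing snails adds haplotypes.

4. Test on a Flongle, MinION or washed old flow cell, comparing cleaned DNA with cleaned and sheared DNA. If cleaning alone slows pore loss, contamination was the cause, while improvement only after shearing points to length. If both block, suspect the DNA itself, a recurring problem in molluscs.

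5. Run one fresh cell, with enough library for three or four loads of roughly 20 fmol (about 330 ng at 25 kb). Wash and reload when active pores fall to about a third. With 14 Gb banked, you need about 23 Gb per cell.

If clean, sheared DNA still blocks, save the second cell and send DNA for PacBio HiFi. Alternatively, sequence amplified DNA, which usually runs much better but gives shorter reads, uneven coverage and no methylation, and use your native reads for scaffolding.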